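Dear student,

A little extra ferrous iron goes into most assays of iron-dependent oxygenases. If the enzyme makes an endoperoxide, that supplement can leave an isomer in its place, probably by cleaving the oxygen–oxygen bond. The enzyme then gets credit for the wrong reaction.

Something similar troubles people who precipitate histones from basic buffer with acetone. Their spectra acquire satellites resembling natural variants, probably because base turns acetone into compounds that attack protein. Chilling is unreliable, so they change the precipitant. In both cases, a helper ingredient seems to join in the chemistry.

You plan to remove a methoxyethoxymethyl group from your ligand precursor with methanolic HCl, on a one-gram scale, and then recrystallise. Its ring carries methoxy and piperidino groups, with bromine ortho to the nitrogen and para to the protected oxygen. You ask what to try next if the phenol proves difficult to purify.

Your helper is HCl, and your counterpart of the fragile peroxide is that electron-rich brominated ring. You might lose material through repeated recrystallisations, fighting impurities that each fresh reaction recreates. You can't omit acid as one can omit iron, so follow the histone workers and substitute.

With a similar MOM ether, HCl causes both bromine loss and replacement by chlorine, probably because bromination reverses. Your protecting group differs, so test this suspicion by LC-MS, looking 78 and 44 units below the ⁷⁹Br ion. Then change the counterion to match the ring halogen before experimenting with cooling. On a small portion in dry methanol at −60 °C, slowly add 4 equivalents of acetyl bromide. Allow 30 minutes cold and about 12 hours at room temperature, confirm cleavage, and evaporate to the hydrobromide, which should lack both impurities.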